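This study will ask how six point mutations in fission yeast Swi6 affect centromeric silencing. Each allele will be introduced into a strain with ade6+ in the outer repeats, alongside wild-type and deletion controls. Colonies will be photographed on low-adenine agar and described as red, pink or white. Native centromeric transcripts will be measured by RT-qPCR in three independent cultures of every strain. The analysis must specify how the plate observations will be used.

Colour will serve as the first description of each allele. The choice of plate readout matters when a deletion library is being cut down to a shortlist, because intermediate growth without adenine is richer in known silencing genes than intermediate colour. Here all six alleles proceed to RT-qPCR, so no strain is kept or dropped for its shade, and a growth ranking would change no decision. We will therefore report colour beside the controls as planned, and base conclusions about silencing on native transcript levels relative to wild type.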